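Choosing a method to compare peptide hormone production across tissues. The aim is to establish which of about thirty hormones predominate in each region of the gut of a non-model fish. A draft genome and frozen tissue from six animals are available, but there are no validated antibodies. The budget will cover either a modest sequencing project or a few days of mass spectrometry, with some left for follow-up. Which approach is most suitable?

I would use RNA-seq, and spend the remainder on targeted mass spectrometry of the leading hormones. Sequencing covers all thirty on a roughly comparable scale and helps correct the draft gene models. Peptides differ so much in recovery and ionisation that their peak areas cannot rank different hormones without individual standards.

Sample four or five regions from each fish, such as stomach and pyloric caeca if present, and anterior, middle and posterior intestine. Cut at consistent landmarks, powder each piece frozen, and keep half at −80 °C for peptides. Aim for RINs above 7 and stranded, whole-transcript poly(A) libraries with about 30 million read pairs each, because endocrine cells are sparse. If money is tight, sequence four fish rather than pooling.

Curate the hormone genes by hand, as short precursors are often missed and teleosts frequently have duplicates. Search the genome and a transcriptome assembly with precursors from related fish, then quantify with Salmon against the full corrected transcriptome. Use DESeq2 with fish as a blocking factor to compare regions.

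To rank hormones within a region, make spliced alignments to the genome and use coding depth (aligned bases within the coding sequence divided by its length). Whole-transcript TPM can overrate a short precursor whose reads lie mostly in a long 3′ UTR, and repeats or misassembled UTRs can inflate it too. How often this matters in fish gut is uncertain, so compare both rankings and inspect coverage for the leaders and any that shift sharply, preferring coding depth where UTR reads explain the difference.

Bear in mind that whole gut wall includes enteric neurons, and that pancreatic tissue clinging to the caeca can contribute insulin, glucagon and somatostatin. Digestive enzyme transcripts help flag that carryover.

Transcript abundance only approximates production, so follow up the top three to five hormones. Heat-inactivate the reserved powder, extract in acid, identify the mature forms in a pilot run, and quantify by PRM with isotope-labelled standards added before extraction.

Mass spectrometry is the better first choice if you mainly need to know which processed forms are stored, as with proglucagon products. If the RNA is degraded, use rRNA-depleted libraries, and if sequencing proves unaffordable, efficiency-calibrated qPCR of the coding regions is workable once the gene sequences are confirmed.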